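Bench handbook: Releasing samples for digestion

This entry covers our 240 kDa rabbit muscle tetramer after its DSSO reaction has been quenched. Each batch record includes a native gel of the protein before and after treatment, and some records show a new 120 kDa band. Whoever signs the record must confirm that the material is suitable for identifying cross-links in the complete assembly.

1. Hold batches showing dimers, because electrophoresis can separate DSSO-modified tetramers that are intact in solution. Evidence is limited, so check each batch.
2. Compare treated and untreated protein by size-exclusion chromatography, matching column, concentration and physiological buffer. The resin must resolve 120, 240 and 480 kDa to reveal genuine splitting or aggregation.
3. Release clean fractions eluting with the untreated tetramer, since solution behavior decides. Reject only batches yielding too little.
4. Accept sparse linking between dimers, because small or lysine-free interfaces resist bridging even in successful reactions.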